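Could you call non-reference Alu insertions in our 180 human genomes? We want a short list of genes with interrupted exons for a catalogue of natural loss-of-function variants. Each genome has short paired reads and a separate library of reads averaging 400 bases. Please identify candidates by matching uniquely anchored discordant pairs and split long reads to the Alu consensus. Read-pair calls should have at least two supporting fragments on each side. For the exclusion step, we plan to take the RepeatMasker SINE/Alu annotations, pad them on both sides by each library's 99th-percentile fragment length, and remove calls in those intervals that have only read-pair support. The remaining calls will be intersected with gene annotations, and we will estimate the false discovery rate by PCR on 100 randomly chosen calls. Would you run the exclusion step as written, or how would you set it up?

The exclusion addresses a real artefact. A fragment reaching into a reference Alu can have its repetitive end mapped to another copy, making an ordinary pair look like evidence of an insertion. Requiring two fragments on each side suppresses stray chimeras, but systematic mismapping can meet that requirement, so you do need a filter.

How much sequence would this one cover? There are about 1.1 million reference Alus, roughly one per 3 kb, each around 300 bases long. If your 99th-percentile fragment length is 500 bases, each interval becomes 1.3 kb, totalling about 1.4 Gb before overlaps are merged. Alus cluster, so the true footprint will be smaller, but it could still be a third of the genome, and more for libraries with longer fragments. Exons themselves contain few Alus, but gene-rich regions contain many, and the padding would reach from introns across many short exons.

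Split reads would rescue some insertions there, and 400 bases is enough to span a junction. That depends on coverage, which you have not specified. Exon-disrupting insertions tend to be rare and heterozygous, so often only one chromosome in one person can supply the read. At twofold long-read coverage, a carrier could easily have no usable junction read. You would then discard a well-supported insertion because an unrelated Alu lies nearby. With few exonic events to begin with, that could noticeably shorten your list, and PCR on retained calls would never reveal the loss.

That loss makes the catalogue incomplete, which you should state, but a false entry would do more harm. Does the mask cover everything in the reference that can match an Alu consensus? Alu descends from 7SL RNA and still resembles it, so reads from 7SL genes and their many pseudogenes can match too. RepeatMasker classes those as srpRNA, which your SINE/Alu selection omits. A read running from unique sequence into one could also resemble an insertion junction, so split-read support offers no assurance there.

Such errors could be rare overall and absent from 100 random PCRs, yet prominent among the very few apparent exon disruptions. I would keep your Alu mask and its split-read exemption, and add a second mask made from annotations named 7SLRNA, padded by 200 bases on each side and applied to every call whatever its evidence. That width is a working value from limited experimental evidence and has not been optimised, so plot call density against distance from 7SL annotations to see whether it covers the excess. Then validate the surviving exonic candidates by PCR separately from your random sample.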